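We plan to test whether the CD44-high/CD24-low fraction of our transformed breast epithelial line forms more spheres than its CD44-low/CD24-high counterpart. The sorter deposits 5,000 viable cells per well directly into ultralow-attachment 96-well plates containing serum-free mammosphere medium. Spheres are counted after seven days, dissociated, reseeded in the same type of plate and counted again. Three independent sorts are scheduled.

Mammosphere medium will be used as planned. It causes trouble during expansion on adherent plastic, which can leave the stem-like fraction mixed and the other fraction dead. Our cells enter suspension directly, where survival and growth are the intended readout. For each generation, we will divide sphere counts by cells seeded and compare fractions within each sort, treating sorts as the replicates. Since these fractions do not behave alike in every laboratory, we will verify sort purity and inspect the wells to distinguish spheres from small aggregates.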